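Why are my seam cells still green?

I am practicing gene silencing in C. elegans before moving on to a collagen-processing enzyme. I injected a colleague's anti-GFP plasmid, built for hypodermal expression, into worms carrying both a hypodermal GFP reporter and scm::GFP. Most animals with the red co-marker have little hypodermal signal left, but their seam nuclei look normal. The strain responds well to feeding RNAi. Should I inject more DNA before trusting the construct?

Keep your current dose, because this is the pattern to hope for. Responding to feeding RNAi does not mean that a transgene's RNA must silence the cells next door. An intron-spaced hairpin made in the hypodermis can leave scm::GFP visibly untouched with transport fully functional.

Check the plasmid map for that design and for dpy-7syn1, the promoter variant with two altered GATA sites. Use it for your enzyme, as unmodified dpy-7 has slight activity in dividing seam cells.

Next, make sure "normal" isn't just saturation. Pick an exposure for each tissue using siblings without red, apply it to the red worms, and tally absent, reduced and unchanged signals. If the seam holds up, replace both GFP arms with an exon fragment from your gene. If it drops, repeat in sid-1 animals. Transport is implicated if the signal returns, and promoter leakage is likelier if it doesn't.

The support for sparing is only qualitative, so don't claim zero seam knockdown. Experience elsewhere is mixed, and you should redo the check with any new promoter, dose or stage.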